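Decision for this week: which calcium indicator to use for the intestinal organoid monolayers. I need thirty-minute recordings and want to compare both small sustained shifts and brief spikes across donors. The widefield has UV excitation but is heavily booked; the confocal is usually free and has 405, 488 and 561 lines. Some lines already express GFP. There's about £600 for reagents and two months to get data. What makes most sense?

I would use Fura-2 AM on the widefield and book the slots now. Small sustained shifts across donors are your hardest measurement, and a ratio protects you from much of the loading variation, leakage and focus drift that could mimic them over thirty minutes.

1. Buy Fura-2 AM, Pluronic F-127, probenecid and a little ionomycin. These should fit within £600, but hold some money back until after the pilot.

2. Grow the monolayers on thinly coated glass, since thick matrix and insert membranes add background. Load with 4 µM dye and 0.04% Pluronic for 45 to 60 minutes at room temperature, then wash and wait 20 minutes. Include 1 to 2.5 mM probenecid if they pump dye out, keeping it the same for all donors.

3. Start at one ratio per second with binning and minimal UV, which should catch spikes lasting several seconds. Run a full thirty-minute vehicle recording to measure drift, since the 340 and 380 signals can fade at different rates and mimic or hide a small shift. If drift matters at that scale, fit an exponential D(t) to several minutes of quiet pre-stimulus ratio and multiply each trace by D(0)/D(t). Leave the final frames out of the fit, or you will remove real sustained signal. This is a long extrapolation, so trust it only if corrected vehicle runs stay flat. Finish experiments with 100 µM ATP followed by 5 µM ionomycin.

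4. Image unloaded GFP cells at the same settings in the first week. GFP can contribute signal, especially with 380 nm excitation, and could masquerade as a donor difference. If it is small and stable, subtract it.

5. Load dishes in a staggered series away from the microscope, and mix donors within each session. A half-day slot should yield four or five recordings.

If you cannot get about two slots a week, or the GFP background is substantial, try Fura Red AM on the confocal. Alternating 405 and 488 nm excitation with emission above about 650 nm gives you a ratio, although it is dim and still needs a GFP bleed-through check.

If the spikes last under a second or prove more important, use Calbryte 590 AM at 561 nm. It separates well from GFP, but is less trustworthy for slow shifts and resting levels. Whichever passes the pilot, commit by week two and use it for every donor.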